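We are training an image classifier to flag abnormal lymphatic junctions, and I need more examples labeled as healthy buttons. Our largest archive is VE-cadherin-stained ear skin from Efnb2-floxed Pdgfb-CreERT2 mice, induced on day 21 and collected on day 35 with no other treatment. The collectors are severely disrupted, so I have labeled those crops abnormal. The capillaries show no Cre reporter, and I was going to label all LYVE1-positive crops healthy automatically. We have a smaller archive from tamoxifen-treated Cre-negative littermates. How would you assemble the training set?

Draw the healthy class only from the Cre-negative archive. An absent reporter tells you about recombination, but a capillary also depends on the collector it feeds. Two weeks after this deletion, untargeted ear capillaries can already have irregular, disrupted buttons. Your automatic labels would teach the classifier to accept that damage.

Sort the crops anatomically, using blind ends, valves and position in the full image. Mutant collectors can switch on LYVE1, so your filter could even label those healthy. Give capillaries and collectors separate standards, because interrupted staining is normal only in the former.

Set ranges for button length, spacing and orientation from the controls. Have someone unaware of genotype grade mutant capillaries against them, mixed with control crops. Do not label them all abnormal either: the evidence is qualitative, and the share of junctions affected is unknown. Calculate that share per mouse yourself, and split training and test sets by mouse.

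Finally, tell users that a flagged capillary upstream of damaged collectors does not show that the deleted gene acts in capillary cells.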